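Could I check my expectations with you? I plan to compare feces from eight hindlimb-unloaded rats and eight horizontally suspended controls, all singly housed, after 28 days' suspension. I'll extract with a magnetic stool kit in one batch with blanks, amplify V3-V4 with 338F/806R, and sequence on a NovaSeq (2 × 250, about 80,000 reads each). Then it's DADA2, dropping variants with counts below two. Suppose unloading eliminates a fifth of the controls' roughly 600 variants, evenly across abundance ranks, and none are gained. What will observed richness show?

I'll start with the arithmetic: losing a fifth of 600 variants leaves 480, so I'm asking whether anything in this workflow could hide a gap of about 120.

My first thought is sampling depth. If roughly 50,000 to 60,000 reads survive filtering, merging and chimera removal, a variant at 0.01% still gets five or six reads. Some rarer ones will be missed, but that happens in both groups. Because the losses are spread evenly across ranks, the survivors' relative abundances rise by about a quarter, making borderline variants slightly easier to detect. To erase the gap, that small boost would have to reveal about 120 previously unseen variants, which seems unlikely at this depth. The count cutoff changes little, since DADA2 already largely excludes singletons.

Next I wonder about index hopping on the NovaSeq, which could put eliminated variants back into the unloaded samples. If 0.5% of reads were misassigned, half came from controls, and a fifth of those belonged to lost variants, I'd get roughly 30 stray reads per sample. Those could restore a handful of abundant variants, but nowhere near 120. Unique dual indexes would reduce this further.

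I also consider the NovaSeq's binned quality scores, which can distort DADA2's error model and alter how many rare variants it calls. I'd inspect the error fits, but with one batch and similar depths, this should affect both groups much alike. It would take hundreds of spurious variants per sample to swamp the difference.

So I expect observed richness to be clearly lower in the unloaded rats, at roughly 480 to 500 variants against about 600 in controls when compared at equal depth. Your expectation of a drop near 20% holds, with perhaps slight narrowing from better detection of rare survivors.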